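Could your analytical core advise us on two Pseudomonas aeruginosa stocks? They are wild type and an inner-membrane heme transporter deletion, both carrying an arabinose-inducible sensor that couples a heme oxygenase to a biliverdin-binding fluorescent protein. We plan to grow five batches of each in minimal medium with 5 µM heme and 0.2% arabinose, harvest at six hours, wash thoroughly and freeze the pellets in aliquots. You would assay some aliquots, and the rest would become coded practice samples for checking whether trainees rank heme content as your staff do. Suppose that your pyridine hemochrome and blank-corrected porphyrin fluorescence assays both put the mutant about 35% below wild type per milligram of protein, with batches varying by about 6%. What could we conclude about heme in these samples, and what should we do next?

The natural reading is that your mutant pellets contain less heme. Chance is a poor alternative: with 6% variation and five batches per strain, the standard error of the difference is roughly 6% × √(2/5), or about 4%, against a gap of 35%.

Could the sensor be fooling the assays? Biliverdin and its fluorescent protein are colored, but the hemochrome assay reads a sharp band characteristic of reduced heme. The fluorescence assay measures porphyrin released by removing iron, which ring-opened biliverdin cannot yield, and its blank accounts for preexisting fluorescence. Interference is unlikely to produce the same deficit in both.

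Could you be measuring heme left over from the medium? Both strains receive the same dose and thorough washing, which makes simple carryover unlikely. Some heme might remain on the surface or in the periplasm, but it is still heme in the pellet, and staff and trainees would both measure it. The assays do share a protein denominator, although a bias that large between closely related strains processed alike is improbable.

The more substantial concern is that heme oxygenase consumes heme, so the sensor may alter the pool it reports, perhaps unequally in the two strains. That would matter if you wanted to say how much the deletion changes heme in sensor-free cells, or to infer a transport rate. Your question, however, concerns these pellets. Whatever the sensor consumed before harvest is already reflected in their contents, and trainees will receive aliquots of the same frozen material we assayed. The cause of the difference has no bearing on whether they rank it correctly, so extra control strains would not improve the exercise.

We would therefore conclude, with high confidence, that these mutant samples contain about 35% less total heme per milligram of protein than the wild-type samples. Go ahead and code the remaining aliquots, using our staff's results as the key. We expect competent trainees to place mutant below wild type consistently. Score them on that distinction, since batches of the same strain may be too close to order reliably.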